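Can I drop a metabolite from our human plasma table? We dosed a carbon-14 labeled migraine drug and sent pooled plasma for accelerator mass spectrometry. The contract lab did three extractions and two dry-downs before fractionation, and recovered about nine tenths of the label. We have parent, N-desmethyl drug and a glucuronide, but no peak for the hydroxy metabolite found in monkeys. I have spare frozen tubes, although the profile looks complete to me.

Best answer: Use those tubes first. Recovery only tells you that the carbon-14 survived. All that extracting and drying could have changed your hydroxy metabolite into N-desmethyl drug, where it would pass unnoticed.

Thaw tubes from across the time course, crash the protein once with cold solvent, and inject promptly on high-resolution LC-MS without evaporating. Run the contract lab's extract too. Look for parent plus 15.995 Da, checking retention time and fragments. If only the spare tubes show it, keep it in the table without a number and note that the N-desmethyl value may include it.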